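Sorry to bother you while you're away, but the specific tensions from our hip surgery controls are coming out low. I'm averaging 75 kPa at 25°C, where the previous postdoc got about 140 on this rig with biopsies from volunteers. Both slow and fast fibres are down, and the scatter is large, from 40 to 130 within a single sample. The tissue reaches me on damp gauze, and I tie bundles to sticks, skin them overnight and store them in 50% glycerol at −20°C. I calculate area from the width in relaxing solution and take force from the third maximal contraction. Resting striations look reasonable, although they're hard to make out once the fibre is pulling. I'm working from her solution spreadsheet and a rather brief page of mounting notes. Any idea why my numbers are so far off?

My best bet is that the fibre ends are giving way, given the scatter and fading striations. Compare contractions one and three, and watch the attachments.

- If force falls and the ends stretch or slip, it's mounting. Ask whether she fixed the ends. Try dyed 1% glutaraldehyde on just the tips for about 30 seconds in rigor, with gloves and ventilation, then rinse, relax and clip over them. Keep activations brief, at a sarcomere length of about 2.6 µm. Do the first at 15°C, which seems to stabilise the fibre, then relax and reset the length before warming. Prepared this way, healthy slow and IIA fibres should both hold force at 25°C.
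- If force starts low with secure ends, suspect the tissue. Cautery and time on gauze damage fibres, so request a sharply cut piece placed straight into cold relaxing solution. Age and disuse may contribute, but I wouldn't blame them for a halving yet.
- If absolute force matches hers, check area. Diameters just 20% larger lower tension by about 30%, and she may have measured in air. Measure depth too, since flattened fibres add scatter.
- If extra calcium raises force, remake the activating solution, checking the calcium and EGTA stocks and the pH at 25°C.

Check the transducer with a known weight, then run six fixed and six unfixed fibres from one sample. If both stay low, try volunteer tissue or rabbit psoas to separate the samples from the method.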